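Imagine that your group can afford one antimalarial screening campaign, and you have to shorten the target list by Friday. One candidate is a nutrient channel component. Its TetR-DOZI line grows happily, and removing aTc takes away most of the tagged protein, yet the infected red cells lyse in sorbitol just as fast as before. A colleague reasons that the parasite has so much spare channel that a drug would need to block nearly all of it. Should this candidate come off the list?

You cannot decide yet, because spare capacity means that transport stays normal as protein falls, and nobody has measured normal. Even on aTc, a thriving engineered line may have lost much of its transport. Comparing its two cultures cancels that loss.

So run the unmodified parent beside them, stage-matched, with and without aTc. Take one over each lysis half-time as permeability, and divide each engineered value by the corresponding parental value. If both fall well below one, both cultures are defective, and your colleague's argument has no support. Keep the candidate until a knockout clarifies its contribution.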